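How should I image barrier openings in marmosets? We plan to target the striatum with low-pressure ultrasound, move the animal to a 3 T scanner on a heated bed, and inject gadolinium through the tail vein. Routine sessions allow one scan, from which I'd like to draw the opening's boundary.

Best answer. Your tracer will be in two places at once, and you want a map of only one. Any detector that responds equally to delivered and undelivered tracer makes the delivery look more extensive than it is.

Here the undelivered share is gadolinium still in the blood. On FLASH, bright vessels could push your boundary outward. MPRAGE adds another difficulty, because its strong tissue contrast can conceal weak striatal enhancement.

Choose a sequence that both quiets the background and suppresses moving blood: T1-weighted 3D variable-flip-angle turbo spin echo, or T1-SPACE. Try TR 700 ms, TE about 6.4 ms and 0.5 mm isotropic voxels, shortening the echo train if foci blur. Those are macaque settings, and experience varies between labs, so pilot them alongside a gradient echo scan. Large vessels should be dark and the opposite striatum free of similar spots. View each candidate in three planes, because slow veins can stay bright.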